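A pharmacologist would naturally assume that a mouthwash is as potent as the antiseptic on its label. However, the preservative benzoate weakens the antiseptic cetylpyridinium chloride, probably by gathering it into clusters and leaving less of it free.

Likewise, a protein kept soluble with the detergent CHAPS may partly unfold at a temperature that it otherwise tolerates, probably because detergent favours the unfolded form. In each case, an abundant auxiliary appears to change the property being measured.

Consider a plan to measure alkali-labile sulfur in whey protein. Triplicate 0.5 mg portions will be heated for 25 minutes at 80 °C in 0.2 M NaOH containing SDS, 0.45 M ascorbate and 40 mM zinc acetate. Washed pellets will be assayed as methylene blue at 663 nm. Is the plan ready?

Ascorbate, like the preservative and the detergent, is supplied generously and taken on trust. With albumin under these conditions it greatly reduces the yield, although the reason is unknown. Whey may therefore also seem poorer in sulfur than it is. Paired tubes with and without ascorbate would settle that suspicion.

Since alkaline release requires no reductant, revise the working recipe to contain only protein, 0.12 M SDS, about 40 mM zinc and 0.2 M trisodium phosphate, a more reproducible alkali than NaOH. Include albumin alone and spiked into whey to check recovery. At 80 °C, begin with 60 minutes of heating, and use a time course to find where the yield levels off.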